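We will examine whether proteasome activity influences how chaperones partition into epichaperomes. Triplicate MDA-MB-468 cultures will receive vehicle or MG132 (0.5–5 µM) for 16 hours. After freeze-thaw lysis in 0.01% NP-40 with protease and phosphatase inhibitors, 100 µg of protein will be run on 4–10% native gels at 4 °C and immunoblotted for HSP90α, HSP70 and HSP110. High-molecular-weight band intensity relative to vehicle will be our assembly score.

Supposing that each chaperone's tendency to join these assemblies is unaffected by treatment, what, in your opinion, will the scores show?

The signal in a high-molecular-weight band depends on how much chaperone the cell contains, what fraction is assembled, and how much of that reaches the blot. Your supposition fixes only the tendency to assemble.

Start with synthesis. Sixteen hours of MG132 causes misfolded proteins to accumulate and activates HSF1, and HSP70, HSP110 and HSP90α are all its targets. As rough estimates, inducible HSP70 could rise severalfold or more, HSP110 two- to threefold, and the already abundant HSP90α up to about twofold. Loading 100 µg does not cancel this, because the chaperones now make up more of the total protein. If 20% of a chaperone is assembled and its amount triples, the score is 3 with no change in partitioning.

Next comes lysis. Some chaperone will follow ubiquitinated clients into aggregates, which freeze-thawing in 0.01% NP-40 extracts poorly. That share is lost in the pellet or stays in the well, and more may leave with detached cells at the top dose. This lowers the score, but cancelling a threefold induction would require losing two thirds of the protein. That is unlikely for HSP70, although losses could hide a modest HSP90α increase. At the final step, the antibody simply reports the amount in the band, and dividing by vehicle leaves both effects in the number.

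I would therefore expect scores above 1, generally rising with dose and perhaps flattening or dipping at 5 µM, even with assembly tendency unchanged. HSP70 should rise most, unless your antibody also detects constitutive HSC70, and HSP90α probably least. This would look misleadingly like enhanced epichaperome partitioning. Run the same lysates on SDS gels and divide each native signal by that chaperone's soluble total, within the linear range, before comparing with vehicle. Blot the pellets too, and consider a treatment of one to two hours, before much new chaperone accumulates.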